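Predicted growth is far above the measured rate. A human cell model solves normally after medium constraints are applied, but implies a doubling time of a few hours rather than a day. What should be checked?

Check the size and units of the uptake bounds first. A medium recipe gives concentrations, whereas the model needs rates in mmol per gram dry weight per hour, and entering 25 mM glucose as 25, or borrowing the bacterial default of 10, greatly overfeeds it. Cultured human cells typically take up roughly 0.1 to 1 for glucose, 0.02 to 0.2 for glutamine and less for most other amino acids. Use measured rates if possible. Otherwise, cap each uptake at the amount supplied divided by the integral of cell dry weight over the culture period.

Next, look for supplies that bypass the medium. Unlisted exchanges may still be open, and reversible sinks can provide metabolites for free. List every boundary reaction importing material in a parsimonious solution, close all uptake, including through sinks, and reopen only the medium components and oxygen. If growth disappears, test each biomass precursor to find what is missing, often a lipid normally supplied by serum. In Recon3D 3.01, closing the triglyceride sink blocks phospholipids because their generic acyl groups (Rtotal, Rtotal2 and Rtotal3) have no synthesis route. Pool real acyl-CoAs into Rtotal-CoA and make the three CoA forms interconvertible.

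Then test for free energy or mass. With all uptake closed and forced fluxes relaxed to zero, maximise ATP hydrolysis and then a demand for each biomass precursor. Any flux above solver tolerance points to an unbalanced or wrongly reversible reaction, which you should find among those still active.

Finally, check that the biomass reaction makes about one gram of cells per unit flux and that both growth-associated and maintenance ATP costs are present.

The quickest way to separate these is to compare carbon uptake with growth. A 24 hour doubling is 0.029 per hour and puts about 1.2 mmol of carbon per gram per hour into biomass. Huge imports implicate the bounds, while fast growth without enough imported carbon implicates leaks or biomass scaling. If everything passes, some overprediction is normal because FBA assumes optimal use of nutrients. You can then add enzyme constraints, or fix growth at the measured rate if fluxes are what you need.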